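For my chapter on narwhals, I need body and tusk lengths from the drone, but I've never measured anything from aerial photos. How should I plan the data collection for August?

Plan to film straight down from a drone with a logging laser altimeter, because height sets your scale and the built-in barometer can be metres out. Length is simply length in pixels multiplied by height, divided by focal length in pixels. Apply now for permits and ethics approval, and consult the local community and hunters.

With a 25 mm lens on a Micro Four Thirds camera, start at about 45 m, permits allowing, and climb if animals react. Even laser heights can be out by perhaps 30 to 40 cm over water, and that distorts lengths more the lower you fly. A wider lens or indistinct tusk tips may bring you down to 25 to 30 m. Shoot 4K at around 1/1000 s in calm conditions, with zoom fixed. Stills resolve tusk tips better, but video makes catching the right posture easier. Aim for three to five frames per whale, straight, centred and at the surface.

Measure snout to fluke notch and, separately, the exposed tusk, using the free MorphoMetriX software. Tusks angled downward read short, so accept only level ones with a visible tip. Record broken tusks, and use markings to avoid counting whales twice.

Before August, rehearse everything on a measured 4 m pole on water at several heights to see which scatters least, calibrating the camera and aiming for errors within 2 to 3%. In the field, film it floating each day and synchronise the camera and laser clocks. Keep batteries warm, expect compass trouble, bring a spare drone and allow for losing half your days to weather. If the laser fails, you can still get tusk to body ratios, which need no scale.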